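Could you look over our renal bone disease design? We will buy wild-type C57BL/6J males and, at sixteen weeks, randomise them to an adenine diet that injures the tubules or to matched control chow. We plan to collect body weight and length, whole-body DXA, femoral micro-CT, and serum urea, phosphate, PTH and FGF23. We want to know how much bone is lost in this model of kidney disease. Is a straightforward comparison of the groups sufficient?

Yes, compare the groups as planned. Extra spinal checks are called for when a skeletal change is being credited to a kidney Cre knockout. With γGT-Cre and floxed Fgfr1, for instance, the mice often have malformed tails and vertebrae for unknown reasons, and limited evidence points to excision in spine despite negative long bone. Length and whole-body density may then be confounded.

Your mice have neither Cre nor a floxed allele, and you will randomise them after their spines have formed. There is no excision to look for and no genotype difference between the groups.

Take baseline scans, then follow weight and food intake, since mice often eat less on adenine. Confirm kidney impairment from the serum results. Use the same scan settings and regions for every animal, with the analyst blind to diet. Report the differences in DXA and femoral measures with confidence intervals, alongside the mineral and hormone values.

Go ahead without spinal PCR or a malformation survey, and report the difference as bone loss in the adenine model.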